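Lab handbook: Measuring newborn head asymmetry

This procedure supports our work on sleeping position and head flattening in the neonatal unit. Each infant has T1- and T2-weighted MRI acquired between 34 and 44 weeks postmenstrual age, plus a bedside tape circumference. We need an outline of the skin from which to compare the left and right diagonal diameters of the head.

1. Reject scans with cropping, or with motion or swelling that alters the outline, because these mimic asymmetry. Cropping alone may cost half of a brain-focused archive.
2. Work from T1. Supplying T2 as well can more than double Betsurf's 95th-percentile error, and being near term is no protection.
3. Find the threshold maximising w0 × w1 × (m0 − m1)², where w is each side's share of voxels and m its mean intensity. This tends to match T1-only Betsurf on average, with smaller local errors to corrupt a diameter.
4. Fill the mask in all three planes so that dark interior tissue leaves no holes, then keep a one-voxel shell.
5. Trace about three infants at each of four ages, because this advice rests on narrow evidence. Have another rater repeat two to show the error floor.
6. Compare thresholding and T1-only Betsurf with the tracings, using nearest-boundary distances in both directions. Given similar means, prefer the lower 95th percentile and maximum, since averages conceal dents.
7. Plot model against tape circumference, because good correlation can hide an offset.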